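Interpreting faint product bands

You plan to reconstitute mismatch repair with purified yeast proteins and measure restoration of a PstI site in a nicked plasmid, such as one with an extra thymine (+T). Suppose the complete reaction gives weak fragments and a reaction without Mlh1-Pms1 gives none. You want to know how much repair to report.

Weak fragments may include DNA that was never repaired. PstI nicks the insertion-free strand at +T, and most opposite-strand nicks within five nucleotides, as well as some gaps, then permit a double-strand break. Mlh1-Pms1 is the likely source of the nearby nicks. Controls lacking it, Msh2-Msh6, PCNA or RFC switch nicking off, so an empty lane does not establish repair.

This occurs in yeast reactions with magnesium and manganese and neither Exo1 nor Rad27. With Exo1, magnesium alone or another enzyme and mispair pair, treat it as something to check.

1. Change to a cytosine-cytosine (CC) mispair where you can. Unrepaired, nicked CC is cut only weakly.

2. Assemble a second reaction that differs only in having no polymerase. Retain the four proteins above, substrate, RPA, nucleotides, metals and any Exo1. This is the control that reveals the background.

3. Incubate 100 ng of each DNA with the linearizing enzyme and 2 units of PstI for one hour at 37 °C. Compute 100 × fragments / (fragments + full-length linear DNA). With a clean control, ordinary scoring needs no adjustment for this effect.

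4. Trace any control fragments by substituting endonuclease-dead Mlh1-Pms1. Bands that vanish implicate Mlh1-Pms1. Bands that stay direct you to the substrate, digestion or protein purity.

5. Where +T is essential and its background requires Mlh1-Pms1, first try subtracting the polymerase-free value. The result may be too low, because polymerase may truly repair some of the molecules counted as background.

6. With polymerase δ, add a reaction using Msh2-Msh6(F337A) to test mispair dependence. Unlike polymerase ε, δ can restore the site by strand displacement alone. Yeast Msh2-Msh6 curbs this on 5′-nicked CC, as does the binding-defective mutant. Omitting the complex can inflate background, so do not subtract that value.

Report uncorrected CC cleavage alongside the controls, and call it repair only when it clearly exceeds them.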